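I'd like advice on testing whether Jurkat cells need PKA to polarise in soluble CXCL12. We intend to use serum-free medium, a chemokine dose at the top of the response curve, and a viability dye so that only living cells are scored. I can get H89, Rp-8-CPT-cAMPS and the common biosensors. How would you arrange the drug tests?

Dead, round cells masquerading as inhibited ones are the obvious concern, and your dye removes them. I would look harder at combining a maximal stimulus with a drug that opposes a second messenger at its binding site. The more messenger the stimulus releases, the less a fixed amount of drug achieves.

That probably happens between cAMP and the Rp compound in CEM cells, where CXCL12 causes a fast, partly calcium-driven cAMP rise even though its receptor uses Gi. Jurkat cells may or may not behave alike. If they do, only H89 would block polarisation, and you could mistakenly put that down to its poor selectivity.

In CEM cells, cutting the stimulus three- to fourfold lets the antagonist work, so include that reduction alongside your top dose. Start with 200 µM antagonist for 30 minutes at both, keeping unstimulated partners for each treatment and checking that vehicle cells still polarise. Image cAMP and PKA every ten seconds after adding chemokine. If competition is the trouble, cAMP should rise and PKA should break through at the top dose. Don't attribute anything to H89's other targets until you have read the lower-dose result.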